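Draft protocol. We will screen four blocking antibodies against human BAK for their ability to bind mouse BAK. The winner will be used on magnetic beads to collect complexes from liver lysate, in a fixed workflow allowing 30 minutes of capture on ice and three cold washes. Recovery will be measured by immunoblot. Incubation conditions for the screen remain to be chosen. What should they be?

Comments. Several reagents will meet an unfamiliar target, and testing them under one condition will underrate any that work best elsewhere. The customary cold incubation can do exactly that: an antibody that blocks human BAK may bind mouse BAK too slowly on ice, yet inhibit it after pre-incubation at 30 °C.

That misleads only if performance in other conditions matters to the decision. Your capture step is fixed at half an hour on ice. An antibody that needs warmth may well be among the four, but it would also fail in your workflow, so a cold screen ranks it correctly.

1. Load equal amounts of each antibody onto beads, including an isotype control.
2. Incubate with equal portions of lysate for 30 minutes on ice.
3. Wash three times in the cold, and blot.
4. Choose the antibody with the best specific recovery.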